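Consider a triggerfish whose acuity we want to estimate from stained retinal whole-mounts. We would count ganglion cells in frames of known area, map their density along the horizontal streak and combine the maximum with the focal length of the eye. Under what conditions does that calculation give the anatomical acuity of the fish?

Counted density equals true density times the fraction of cells recognised, f. Acuity scales with the square root of peak density, so the estimate equals the anatomical value times √f. Recognising half the cells lowers it by about 30%.

These mounts can be too faint to count in places. Counts cannot reveal f, and peripheral counts cannot establish it for the streak. We must therefore compare streak and peak staining with the periphery beforehand, treat faint areas as missing and replace faint mounts. Calculate acuity only from evenly stained retinas, with the peak finely sampled.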